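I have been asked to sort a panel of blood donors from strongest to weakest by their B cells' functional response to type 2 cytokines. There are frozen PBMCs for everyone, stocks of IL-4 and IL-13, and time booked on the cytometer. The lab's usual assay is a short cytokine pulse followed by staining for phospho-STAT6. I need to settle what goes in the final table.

Phosphorylation alone could flatter some donors. A short-tailed form of IL-13Rα1, more abundant in some people, still activates STAT6 while opposing the gene induction that should follow. I therefore need a later output.

I'll split each donor's purified B cells into cytokine and medium-only wells, stain both after a day, and sort by treated minus untreated percent CD23-positive. Thirty-minute pSTAT6 gets a secondary column. Support for this comes from few donors, and IL-4 can bypass that receptor chain, so I'll plot the two measures against each other for each cytokine.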